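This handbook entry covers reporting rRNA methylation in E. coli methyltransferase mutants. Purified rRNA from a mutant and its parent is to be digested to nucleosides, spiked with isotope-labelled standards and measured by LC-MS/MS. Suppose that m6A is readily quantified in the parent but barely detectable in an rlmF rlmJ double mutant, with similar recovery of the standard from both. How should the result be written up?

Report this as loss of m6A. Absence needs special handling when it is inferred from nanopore calls, because RNA002 sequencing with Guppy and ELIGOS overlooks methylated A1618 in at least one wild-type strain. That behaviour differs among labs, and nanopore users should check their own parent. Here the nucleoside itself is measured, so the ordinary procedure applies.

1. Review the blanks and calibration curve, because they set the lowest amount you can quantify.
2. Convert each ratio of m6A to labelled standard into an amount. The standard corrects for differences in ionisation and recovery after spiking.
3. Divide by the amount of adenosine in the same digest, so that unequal RNA input cannot imitate a change.
4. Express the mutant as a fraction of the parent across biological replicates. If it lies below the quantification limit, give an upper bound, since that is what the measurement supports.
5. Describe the quantity as total rRNA m6A, because digestion pools all positions.

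State that the double mutant has lost nearly all of its rRNA m6A, and close the analysis.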